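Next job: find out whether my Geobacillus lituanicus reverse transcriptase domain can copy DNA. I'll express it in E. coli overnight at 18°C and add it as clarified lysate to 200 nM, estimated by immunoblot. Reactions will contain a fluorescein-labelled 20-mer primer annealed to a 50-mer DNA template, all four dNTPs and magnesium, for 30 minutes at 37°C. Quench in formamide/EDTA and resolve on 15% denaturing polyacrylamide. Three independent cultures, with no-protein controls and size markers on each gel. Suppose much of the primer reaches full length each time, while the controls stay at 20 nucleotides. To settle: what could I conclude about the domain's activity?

Let's list what goes into the tube. Along with 200 nM of our domain, we add the soluble contents of E. coli, including DNA polymerase I. A primed template with magnesium and dNTPs at 37°C is an excellent substrate for it.

Would there be enough to matter? A few hundred Pol I molecules per cell is roughly 0.5 µM, so even a hundred- to thousandfold dilution of the cytoplasm leaves around 0.5–5 nM. Each molecule can add 30 nucleotides in seconds and move to another primer, and we allow half an hour. With no purification, host polymerase could readily make all the product. The no-protein control omits both enzymes, and all three cultures contain Pol I.

So we could conclude only that the lysate copies DNA, and we should expect full-length product even if our domain is inactive. To attribute the activity, we should purify the domain by affinity and heparin chromatography, alongside a mutant lacking the catalytic YxDD aspartates and an empty-vector preparation, then compare time courses. Matched lysates are a quick first check, but their background may hide real activity. Extension by the purified wild type, with little or none from either control, would show that the domain copies DNA.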